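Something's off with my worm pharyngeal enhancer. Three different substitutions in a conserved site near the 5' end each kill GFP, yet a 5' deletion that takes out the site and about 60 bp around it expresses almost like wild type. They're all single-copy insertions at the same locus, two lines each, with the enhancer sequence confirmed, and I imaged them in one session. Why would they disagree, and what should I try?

My best bet is that both results are real, and the deletion also removes a repressor element. Your conserved site would bind an activator needed to overcome that repression, so it becomes dispensable when both are gone. Alternatively, the substitutions may leave a damaged local protein complex that disables the whole enhancer, while deleting the region frees the rest to work. Three different substitutions are unlikely to all create a repressor site, and your matched insertions make a technical explanation unlikely.

Another good possibility is that the deletion supplies a replacement activator, either by creating a site at the junction or by bringing flanking sequence closer. Check the junction for new motifs now, especially PHA-4 sites.

The most informative construct keeps a dead substitution and scrambles the rest of the deleted stretch at its original length. Use two different scrambles, and include one with the conserved site intact to show that the replacement is tolerated. If GFP returns, either a repressor or a damaged complex could explain it. To help separate them, invert 50 to 80 bp around the site, with and without the substitution. Expression from both favors local disruption, and different breakpoints will control for junction effects. Also mutate neighboring 15 to 20 bp blocks, alone and in the same mutant background, especially if inversion doesn't rescue. Raised or restored GFP suggests a repressor opposing a real activator. If the scrambled double mutants stay dark, remake the deletion with a different junction and a neutral spacer. Losing expression then points to the junction or flank.

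Before cloning, look at your deletion lines across stages for GFP in extra pharyngeal cells or other tissues. Losing a repressor often changes where or when an enhancer fires more than its brightness.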